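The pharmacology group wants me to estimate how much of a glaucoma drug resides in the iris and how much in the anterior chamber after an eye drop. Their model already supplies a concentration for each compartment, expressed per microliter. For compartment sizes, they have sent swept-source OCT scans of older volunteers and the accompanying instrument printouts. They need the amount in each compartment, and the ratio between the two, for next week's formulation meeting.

Before multiplying anything, I must extend the iris outline to the ciliary body junction on every radial slice. The software routinely cuts off the root because pigment dims it, however clear the scan appears. Together with losses at the pupil, this leaves iris volume roughly 7-10% low. At a given concentration, my drug amount would be low by the same fraction. Taking the ratio will not cancel the error, since the chamber reads about 1% high.

With the roots done, my remaining work runs in this order.

1. I will trace out to the pupil margin, where iris is easily confused with lens, and back to the outer edge of the posterior pigment epithelium.
2. I will shift the angle recess to its actual apex and correct the lens's anterior surface. A recess placed back on the ciliary body inflates the chamber.
3. I will have someone else review the boundaries, in wide-angle eyes as well as narrow ones.
4. I will rebuild both volumes using V ≈ (π/N) Σ(A × r), summing over the 2N halves of N evenly spaced full-width slices. A is each outlined area in mm², and r is the distance in mm from its centroid to the scan axis, so V comes out in µL.
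5. I will question any tracing that reduces the iris or alters the chamber by more than a few percent.
6. I will multiply each volume by its concentration, then divide the iris amount by the chamber amount.

If time runs out and the software is comparable to the CASIA SS-1000's, I can present labeled estimates using 3-3.5 µL more iris and 1% less chamber. I would rerun the calculation with 0-8 µL added to see whether the formulation choice changes. Support for these adjustments is limited, and manual root placement is itself imperfect. Different software or volunteers would call for an offset from our own corrected subset.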